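High-pressure calorimetry is meant to measure the heat of a structural change in a compressed solid. With a flexible porous crystal, however, nitrogen used to deliver the pressure can lastingly shrink that heat. Part of the powder becomes inactive, and gas lodged in the pores probably stalls more.

Physiologists meet something similar when they adjust a bath's osmolarity with sorbitol. Isolated lymphatic vessels beat more slowly in it, possibly through its metabolism, so even the control is depressed. The mechanisms differ, but in both cases the surroundings suppress what they were supposed to support.

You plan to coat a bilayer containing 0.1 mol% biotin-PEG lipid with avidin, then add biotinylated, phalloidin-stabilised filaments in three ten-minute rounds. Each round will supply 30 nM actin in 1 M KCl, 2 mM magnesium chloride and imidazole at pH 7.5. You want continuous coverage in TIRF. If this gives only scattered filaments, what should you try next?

Every round repeats one ingredient at very high concentration, where minor side effects can dominate. KCl stands where nitrogen and sorbitol stood, and attachment is what suffers. Its ions probably hide avidin's positive charge from negative actin, leaving filaments hovering. This looks like a shortage of actin or biotin, and invites you to waste both.

High salt blocks useful capture on avidin, however strong the eventual biotin bond. Whereas nitrogen and sorbitol are best replaced, KCl needs only to be matched to the linker.

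1. Look in widefield for filaments hovering over empty membrane.
2. Before adding more actin, drop to 50 mM KCl, where avidin loads within minutes.
3. If high salt is essential, start again with neutravidin, which works at either level, or native streptavidin at 0.5–1 M.
4. Rinse with five to ten volumes at the loading salt.
5. Assess specificity separately against biotin-blocked linker, and prefer neutravidin if that control holds many filaments.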